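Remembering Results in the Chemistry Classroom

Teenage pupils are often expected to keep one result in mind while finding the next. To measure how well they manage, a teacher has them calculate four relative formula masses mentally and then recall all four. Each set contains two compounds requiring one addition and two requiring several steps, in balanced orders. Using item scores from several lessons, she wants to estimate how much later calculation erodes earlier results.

A multi-step result may be harder to recall regardless of its wait. In these sets, such results also face less subsequent work, so simply comparing delays can conceal forgetting.

Compare delays only among results sharing both position and their own calculation length. Fit logit(probability correct) = pupil intercept + categorical position + lesson + b × own calculation is long + d × later long calculations. Read forgetting from d. The cost represented by b occurs in younger children's arithmetic, but may not carry over to these pupils, so check its estimate and uncertainty.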